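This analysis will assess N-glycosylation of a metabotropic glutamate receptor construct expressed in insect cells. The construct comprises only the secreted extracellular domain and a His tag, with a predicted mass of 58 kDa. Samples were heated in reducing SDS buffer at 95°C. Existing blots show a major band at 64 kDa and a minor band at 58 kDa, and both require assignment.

The usual approach treats a band just above the predicted mass as glycosylated, which can mislead when a multipass protein aggregates in heated SDS while its monomer runs low. This construct contains none of the receptor's transmembrane helices, so we will use the usual approach and retain heated preparation.

We will run PNGase F and mock digests in neighboring lanes. The 64 kDa band will be assigned as N-glycosylated if it moves toward 58 kDa only with enzyme. An unshifted 58 kDa band will be reported as consistent with unglycosylated protein.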